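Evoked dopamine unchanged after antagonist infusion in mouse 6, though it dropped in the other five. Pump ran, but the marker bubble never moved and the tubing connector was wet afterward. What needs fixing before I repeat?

The drug almost certainly leaked at the connector and never reached mouse 6. Either the joint is loose or a blocked injector forced it open.

1. Fit fresh, snug tubing and prime it, leaving only the marker bubble.
2. Run the pump with the injector in air. The bubble should advance and a droplet form while the connector stays dry. Otherwise, flush or replace the injector.
3. If flow stalls only in the mouse, clear the guide with a sterile stylet and check the injector's projection.

On the repeat, mark the bubble's starting position, confirm its travel matches the intended volume, and leave the injector in for two minutes afterward. Log the original session as a failed delivery and exclude it on that basis.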